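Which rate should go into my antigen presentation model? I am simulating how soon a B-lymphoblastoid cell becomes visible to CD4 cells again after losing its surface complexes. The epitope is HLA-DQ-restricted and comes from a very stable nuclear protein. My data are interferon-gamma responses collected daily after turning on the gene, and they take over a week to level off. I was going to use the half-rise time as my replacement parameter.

Your protein's stability is the clue: that curve includes its slow accumulation, so the fitted replacement could be days too slow. Measure recovery in fully induced cells instead. Citrate/phosphate at pH 3.1 for 20 minutes on ice can remove even class II recognition. Neutralise, wash and reculture, fixing aliquots immediately, through day one and over several days. Fit (stripped − background)/(unstripped − background), using unsaturated responses and antigen-negative background. Few epitopes have been tested, so verify a near-zero start, viability and presentation of added peptide.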